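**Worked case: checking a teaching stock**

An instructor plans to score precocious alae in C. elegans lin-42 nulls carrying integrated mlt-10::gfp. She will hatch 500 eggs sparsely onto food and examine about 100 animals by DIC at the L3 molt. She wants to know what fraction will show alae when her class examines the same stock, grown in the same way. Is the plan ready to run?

Starvation would suppress the phenotype, but hatching sparsely onto food excludes it.

A subtler feature is the label expressed in the tissue under study. Labels can change what living cells do, and this one substantially reduces precocious alae in lin-42 nulls. That becomes an error when a marked strain's frequency is taken to describe the unmarked mutant, or the reverse.

The instructor makes no such transfer. Her students will examine the very strain that she measures, so any suppression belongs in her forecast.

The plan can run as written. Even with three quarters arresting early, 500 eggs should supply enough larvae. She should stage them by vulval invagination, record absent, partial and complete alae, and give the class those frequencies as the expectation for this stock.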